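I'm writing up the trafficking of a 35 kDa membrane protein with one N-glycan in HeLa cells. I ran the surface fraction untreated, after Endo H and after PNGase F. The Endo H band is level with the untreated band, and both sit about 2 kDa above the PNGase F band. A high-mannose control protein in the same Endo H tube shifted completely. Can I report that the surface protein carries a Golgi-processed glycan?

Yes, report it as carrying an Endo H-resistant N-glycan, consistent with Golgi processing. A band above the PNGase F product needs extra care when Endo H has actually cut, because the single GlcNAc left behind can visibly slow a protein this small. In that case, the band would also have dropped below the untreated one. Yours stayed level with untreated protein while the internal control was digested, so no such stub was generated. The PNGase F shift confirms that an N-glycan was present, and the usual interpretation applies.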